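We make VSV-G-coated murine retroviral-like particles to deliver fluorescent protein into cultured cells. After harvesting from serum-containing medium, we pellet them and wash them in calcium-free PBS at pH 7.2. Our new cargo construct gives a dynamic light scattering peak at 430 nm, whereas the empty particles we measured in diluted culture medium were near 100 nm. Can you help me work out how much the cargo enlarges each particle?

A fourfold enlargement would credit the cargo with something the buffer may have caused. VSV-G lentiviral vectors can gather into 400-500 nm clusters once purification leaves little serum per particle. Your particles share that envelope protein, although applying this to a different core is an extrapolation you should test.

Purify empty and loaded particles identically, and measure both unfiltered at matched concentration, pH, standing time and instrument settings. Include a processed mock harvest.

Next, give each preparation increasing serum, up to 10%, both neat and diluted tenfold. Use calcium-free buffer below pH 7.4, since alkaline serum with calcium can create a separate peak near 200 nm. Track the large peak's intensity divided by the small peak's. A decline with more serum per particle points to clustering.

Serum alone can lower that ratio, so verify that treated aliquots keep their signal through a 0.2 µm filter and that anti-VSV-G beads capture the untreated large material.

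Compare constructs only after dispersal. Serum particles overlap the small peak, so use electron microscopy for modest size differences.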